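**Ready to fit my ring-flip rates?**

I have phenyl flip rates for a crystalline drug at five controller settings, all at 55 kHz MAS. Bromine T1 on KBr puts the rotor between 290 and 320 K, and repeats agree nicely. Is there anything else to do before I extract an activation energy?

**Best answer:** Yes, test that span. Repeatable T1 readings can inflate it by half and sit 10 K from KBr's shift reading. Not everyone sees this, so check yours.

Repeat your settings, keeping spinning and gas flows unchanged. Track the drift-corrected ⁷⁹Br shift (−0.025 ppm/K from a known slow-spinning temperature). Next, measure sealed neat methanol's hydroxyl–methyl gap, Δ ppm: T = 409.0 − 36.54Δ − 21.85Δ², valid for 180–330 K.

Compare offsets and spans separately. Fit against methanol if either KBr span agrees within 2 K. If nothing agrees, quote the range of barriers.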